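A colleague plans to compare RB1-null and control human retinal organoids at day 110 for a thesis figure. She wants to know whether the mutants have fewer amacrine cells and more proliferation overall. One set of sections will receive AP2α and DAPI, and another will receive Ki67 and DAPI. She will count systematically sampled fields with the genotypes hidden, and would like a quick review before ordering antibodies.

The thing to check in this genotype is which cell types are being counted. Proliferating cone precursors in RB1-null organoids express SNCG and PROX1, so anyone using those markers for ganglion or horizontal cells needs a cone marker in the same cell, with a separate tally for cells that carry it.

Her measurements rest on neither marker. Ordinary AP2α staining detects the amacrine decrease in these organoids. Ki67 with a nuclear stain is also sufficient for overall proliferation, because a cycling cell belongs in that total whatever its lineage. Using separate sets of sections is fine, as she is not trying to link the two signals in any one cell.

She should divide AP2α+ nuclei by all nuclei in the first set, and Ki67+ nuclei by all nuclei in the second, treating each organoid as one replicate. Estimated amacrine numbers per organoid belong beside the percentages, which tumor growth dilutes. The plan is sound, and she can order the two antibodies as intended.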